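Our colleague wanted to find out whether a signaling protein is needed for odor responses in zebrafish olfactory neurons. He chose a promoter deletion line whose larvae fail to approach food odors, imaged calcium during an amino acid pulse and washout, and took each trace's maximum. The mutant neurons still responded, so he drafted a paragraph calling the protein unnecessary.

That conclusion could dismiss a protein that part of the response requires. A promoter deletion may spoil odor seeking without eliminating the protein from these cells, and a maximum can conceal a missing phase.

He should image a verified null alongside this line and wild type, then score onset, sustained and washout changes separately as (F − F0)/F0. He should also check whether the null dims his sensor and, if so, lengthen exposures for it and its controls. Only phases surviving in the null can be said to occur without the protein.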